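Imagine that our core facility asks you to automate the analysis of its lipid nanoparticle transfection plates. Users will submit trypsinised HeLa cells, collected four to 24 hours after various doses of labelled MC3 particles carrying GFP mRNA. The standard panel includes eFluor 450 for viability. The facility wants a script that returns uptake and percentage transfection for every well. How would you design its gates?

Most people would code one wide scatter gate followed by dye exclusion, and that would count damaged cells as live on plate after plate. Within hours, these particles produce a membrane-damaged population with low forward scatter, reaching roughly 40% of cells as dose rises. It carries nearly normal particle fluorescence but practically no early GFP, and eFluor 450 misses about half of it.

So validate before you automate. Compare treated and untreated scatter, and stain split aliquots with the dye and with propidium iodide plus Annexin V, which labels the entire damaged population. Back-gate the particle-positive, GFP-negative "live" events to see where they sit. Perhaps their translation is impaired, but you would draw the same gate whatever keeps them dark, because their membranes are compromised.

Check the boundary at each dose and time, since the low-scatter group shrinks after about six hours and expresses weakly by 24. Then have your script calculate live-cell transfection from stain-negative cells in the main population, and export each population's frequency, uptake and GFP separately.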